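Counting the tests that agree tells you little until you know how many different ways they could fail. A mouse tissue can stain negative for a repeat protein with two separate antibodies, although the protein turns up in denatured extracts. Possibly it folds so that neither can bind. Both stains require an exposed target.

A lawn of yeast can pass three tests for indifference to a killer strain: no cleared zone, no dead-cell stain, no lost colonies. Under a microscope, though, the cells may be elongated, which none of those tests measures. Each time, the discovery needs a method without the shared limitation.

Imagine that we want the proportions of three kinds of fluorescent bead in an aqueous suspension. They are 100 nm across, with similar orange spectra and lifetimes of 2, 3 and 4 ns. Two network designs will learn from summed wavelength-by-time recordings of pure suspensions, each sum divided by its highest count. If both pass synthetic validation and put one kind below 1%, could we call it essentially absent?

These three reassurances all come from one set of sums, and so may amount to one reassurance. The networks are our two antibodies, both potentially missing something present. Synthetic validation is our death assay, blind to whatever real mixing changes. With dissolved dyes, a component present at a tenth or more can disappear this way, probably because networks learn slight spectral differences that mixtures don't reproduce. With beads we can only suspect it, but we could not yet claim absence.

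Unlike the biologists, we may not need another instrument, because the decays offer a second kind of evidence. After summing the references, bring every wavelength channel's decay to the same height. Discard dim channels, which would become magnified noise, using one mask throughout. Retrain, and test both scalings on real suspensions containing 0, 5 and 15% of the missing bead. Trust a negative only from a version that tells those apart.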